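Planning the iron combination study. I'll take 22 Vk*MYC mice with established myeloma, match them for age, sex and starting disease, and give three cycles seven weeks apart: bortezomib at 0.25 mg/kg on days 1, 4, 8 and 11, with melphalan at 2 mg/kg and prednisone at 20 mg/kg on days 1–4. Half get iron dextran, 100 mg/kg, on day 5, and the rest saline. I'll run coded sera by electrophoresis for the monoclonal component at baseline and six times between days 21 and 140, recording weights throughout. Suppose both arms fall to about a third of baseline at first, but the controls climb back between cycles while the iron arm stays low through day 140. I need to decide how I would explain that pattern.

The monoclonal component is secreted by the myeloma cells and cleared with a half-life of roughly a week or less, so it follows the secreting tumour mass with a short lag. To conceal abundant tumour, iron would have to suppress secretion for weeks between cycles, or favour non-secreting cells across the arm. That is unlikely, especially as both arms fall equally at first and the controls' rebound shows that the assay detects regrowth.

I would explain the pattern as iron prolonging the response to chemotherapy, with less regrowth between cycles through day 140. Iron-driven oxidative stress adding to bortezomib's action is a plausible mechanism, although this experiment does not test it.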